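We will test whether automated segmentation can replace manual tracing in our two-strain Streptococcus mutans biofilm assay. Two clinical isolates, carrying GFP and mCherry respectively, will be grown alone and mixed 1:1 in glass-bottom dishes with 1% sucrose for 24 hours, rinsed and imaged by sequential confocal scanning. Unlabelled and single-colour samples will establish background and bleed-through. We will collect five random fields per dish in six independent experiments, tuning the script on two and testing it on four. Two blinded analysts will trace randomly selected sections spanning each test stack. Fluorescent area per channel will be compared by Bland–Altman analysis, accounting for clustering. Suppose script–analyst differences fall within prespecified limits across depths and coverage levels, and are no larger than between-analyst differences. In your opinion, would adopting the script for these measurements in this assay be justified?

After 24 hours in sucrose, a Streptococcus mutans cell deep in a microcolony is surrounded by glucan, acid and relatively little oxygen. Acid can dim GFP, and both reporters need oxygen to mature. Rinsing may restore some signal while removing loosely attached cells. Fluorescent area could therefore differ from the true area occupied by each strain, particularly at depth, where scattering also weakens the image.

That would matter for a claim about viable numbers or competitive fitness. Here, however, the question is whether a script can replace a person measuring fluorescent area. Both receive the same recorded images, so a cell that is dark or washed away is missing for both. Changes in brightness while a dish waits for imaging likewise cannot alter the pixels between one method and the other.

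A more relevant risk is that dim or crowded regions cause the script to draw boundaries differently from the analysts. The test sections span each stack, though, and agreement is stipulated across depths and coverage levels, with each channel measured separately. Such a failure should therefore have appeared. Confusion between colours is addressed by sequential scanning and single-colour samples, while unlabelled samples establish background. Including mixed biofilms also tests the boundaries where the two isolates meet.

Overfitting is unlikely to explain success, because the four test experiments are separate from the two used for tuning. Sections from one dish resemble each other, but the analysis accounts for clustering. Poor agreement between analysts could make their differences an easy benchmark, yet the script must also meet limits fixed in advance. Manual tracing is imperfect, but it is the appropriate reference when it is the method being replaced.

Given the supposed results, the risk that automation materially changes these measurements appears low, and adoption is justified with fairly high confidence. Go ahead as planned, using the script to measure fluorescent area per channel for these two isolates under the growth and imaging conditions tested.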